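A few micromolar of fluorescent beacon, loaded into cells to count an engineered RNA, can increase the amount of that RNA, probably by protecting it from decay. Recounting those cells another way won't expose this. You need cells without beacon. Whenever a probe can change its subject, the reference must be free of that probe.

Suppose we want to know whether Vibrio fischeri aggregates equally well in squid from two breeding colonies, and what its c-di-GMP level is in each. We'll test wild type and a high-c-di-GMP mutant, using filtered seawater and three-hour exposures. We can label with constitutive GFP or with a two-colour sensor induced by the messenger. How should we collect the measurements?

The sensor, like the beacon, sits inside the living system and may shift the quantity we want. Switching to its constitutive channel merely recounts the same altered cells. In a strongly inducing strain, aggregates can become small and loose, although culture readings seem fine. Expression burden is one untested explanation. We could miss a real difference between colonies because the mutant aggregates poorly in both.

So within each colony, put GFP-only and sensor-only versions into separate animals at equal doses. Let the GFP animals supply all morphology. Check area, number and compactness across versions, beginning with the mutant, and accept sensor ratios only for those combinations of strain and colony that pass.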